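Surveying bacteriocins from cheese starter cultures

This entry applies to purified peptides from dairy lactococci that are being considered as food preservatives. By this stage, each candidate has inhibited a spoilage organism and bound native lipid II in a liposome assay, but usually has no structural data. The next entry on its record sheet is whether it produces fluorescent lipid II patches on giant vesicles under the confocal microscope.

1. Choose lipid II labelled at the tip of its tail unless membrane data exclude stem involvement. The customary lysine label can make a stem-binding candidate appear unable to cluster.
2. Build azido-lipid II from phosphorylated omega-azido undecaprenol, UDP-MurNAc-pentapeptide and UDP-GlcNAc using MraY and MurG. This keeps the pyrophosphate, sugars and stem unaltered.
3. Combine 0.1 mM product, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave it overnight at room temperature, in darkness to protect the dye.
4. Purify on DEAE cellulose and assay phosphate so that loading is accurate.
5. Electroform DOPC with about 0.4 mol% probe in 300 mM sucrose. Add the vesicles to peptide in 300 mM glucose on BSA-coated slides and excite at 488 nm. Include untreated vesicles to reveal background patches.
6. Examine bilayers with and without 1 mol% native lipid II by atomic force microscopy, because a tail dye could disturb tail-binding candidates.
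7. Retest negatives with another label position and compare binding to labelled and native lipid. The preference for tail labelling rests on a single defensin.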